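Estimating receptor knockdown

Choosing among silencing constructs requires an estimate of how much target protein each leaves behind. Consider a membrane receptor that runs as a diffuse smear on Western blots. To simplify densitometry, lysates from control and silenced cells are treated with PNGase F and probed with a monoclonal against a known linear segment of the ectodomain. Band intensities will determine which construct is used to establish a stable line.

Check the whole epitope for occupied glycosylation sites before converting intensity into knockdown. PNGase F turns those asparagines into aspartates, which can erase the signal even when the antibody needs no sugar and the site is not a critical contact. An empty lane could then pass for complete silencing.

Where there is overlap, blot control lysate before and after digestion, alongside a duplicate probed for an epitope far from glycans. This check is necessary because the effect's frequency is unknown. If recognition drops, quantify with the second antibody, or validate EndoH, which spares the asparagine.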